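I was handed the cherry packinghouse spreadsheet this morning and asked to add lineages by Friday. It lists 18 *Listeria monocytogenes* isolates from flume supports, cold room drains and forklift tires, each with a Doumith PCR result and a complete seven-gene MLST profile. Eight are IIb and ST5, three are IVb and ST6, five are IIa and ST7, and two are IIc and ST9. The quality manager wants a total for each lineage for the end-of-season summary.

Ordinarily I would read IIb and IVb as lineage I, and IIa and IIc as lineage II. Is there any reason not to here?

That reading goes wrong when a lineage III strain carries ORF2819 and so appears as IIb. The PCR cannot reveal the mistake, since it is detecting a real gene, and fruit packinghouses can harbor plenty of lineage III. I would be concerned about a IIb isolate with a novel ST, particularly one two or more loci away from every known profile. I would have to leave that one unconfirmed until I had placed it on a tree with references from the four lineages.

But every row in this sheet has a complete match to a long-established ST. The lineages of ST5, ST6, ST7 and ST9 are already known from sequence phylogeny. In particular, all eight IIb isolates are ST5, which is lineage I. There is no unfamiliar genotype to place, and the source of the swabs does not change that.

I can therefore do this in the ordinary way.

First, I will enter lineage I for the eight IIb and three IVb isolates. This agrees with the known lineage of ST5 and ST6.

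Second, I will enter lineage II for the five IIa and two IIc isolates. This agrees with ST7 and ST9, so there are no conflicts to resolve.

Third, I will retain the ST and PCR serogroup columns so that anyone can see the basis for each entry. The heading will stay as "PCR serogroup," since that is what was measured.

Finally, I will total the rows. That gives 11 isolates in lineage I and seven in lineage II, accounting for all 18. No tree, further sequencing or provisional wording is needed, and the manager can have the summary today.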